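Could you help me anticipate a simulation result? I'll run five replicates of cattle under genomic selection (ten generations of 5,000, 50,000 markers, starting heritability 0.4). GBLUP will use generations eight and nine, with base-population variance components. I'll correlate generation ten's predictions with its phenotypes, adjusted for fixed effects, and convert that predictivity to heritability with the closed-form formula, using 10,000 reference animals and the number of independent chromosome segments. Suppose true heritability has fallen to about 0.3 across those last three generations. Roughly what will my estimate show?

Your estimate should come out at roughly 0.3, following the current heritability rather than the starting value of 0.4. Individual replicates will probably scatter by about 0.02 either way.

The formula rests on two relationships. Predictivity equals accuracy times the square root of heritability, and squared accuracy is approximately Nh²/(Nh² + Me). Both depend on the genetic variance actually present in the reference and validation animals, and generations eight to ten all sit near 0.3. As a rough illustration, if Me were 5,000, you would expect an accuracy of about 0.61 and a predictivity of about 0.34, which converts back to 0.30.

You might wonder whether giving GBLUP the base-population variances pulls the answer towards 0.4. They enter only through the residual-to-genetic variance ratio, which will be 1.5 when it should be about 2.3. Your predictions will therefore be shrunk too little and somewhat overdispersed. However, a correlation ignores scale, and an error of that size barely reorders the animals, so predictivity should change by only a few thousandths. To the extent that it changes, it should fall, since the shrinkage is slightly suboptimal. The assumed 0.4 appears nowhere in the conversion itself.

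With 5,000 validation animals, the standard error of the correlation is roughly 0.013, and averaging five replicates tightens that further. The formula is approximate, so don't expect agreement to the second decimal, but the decline should be clear.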